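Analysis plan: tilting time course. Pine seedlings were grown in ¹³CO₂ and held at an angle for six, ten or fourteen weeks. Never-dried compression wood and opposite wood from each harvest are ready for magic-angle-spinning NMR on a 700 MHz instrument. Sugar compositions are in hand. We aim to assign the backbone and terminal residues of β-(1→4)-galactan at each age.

The customary galactan experiment, direct-polarisation INADEQUATE with fast recycling, depends on mobile chains giving sharp lines. In compression wood, even never dried, galactan is relatively immobile and disordered, so its broad signals overlap cellulose and yield only partial assignments.

We will therefore record cross-polarisation proton-driven spin diffusion (CP-PDSD) spectra with 30 ms mixing, which connects carbons mostly within one residue. Both tissues from each harvest will be acquired and processed identically. We will extract slices at the galactose C4 shifts, 78.5 ppm for 4-linked residues and 69.5 ppm for terminal ones, and calculate:

difference = compression slice − k × opposite slice

Because opposite wood is galactan-poor, this mainly removes shared background. We will first set k to match cellulose C4 at 89 ppm, then vary it and retain only stable peaks forming a full galactose pattern.

Differences will supply shifts, while amounts will come from sugar analysis. As the approach is supported only in young pine with severe compression wood, we will check each harvest for sharp galactan signals by comparing 1D CP with direct polarisation at 2 s and 20 s delays.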